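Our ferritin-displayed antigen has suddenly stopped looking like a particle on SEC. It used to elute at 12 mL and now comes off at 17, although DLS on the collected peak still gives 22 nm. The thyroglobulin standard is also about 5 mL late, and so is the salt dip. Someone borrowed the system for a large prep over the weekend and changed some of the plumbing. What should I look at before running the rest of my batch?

Look for about 5 mL of extra volume between the injection valve and the detectors. Your particle is almost certainly fine: it still measures 22 nm, and an equal delay in thyroglobulin and salt points to the flow path.

Trace the tubing, ideally with whoever borrowed the system. My first suspect is something left in line, such as a 5 mL cartridge, a large filter, or a mixer or bubble trap moved downstream of the injector. Next, check for a large loop or Superloop, which can delay a small sample if it has to travel the whole volume. Then look for long, wide tubing, although even 1 mm bore holds only 0.8 mL per metre. Remove the extras and refit your usual loop and short, narrow tubing.

The quickest test is to replace the column with a union and inject 100 µL of 1% acetone, watching at 280 nm. It should appear well within 1 mL on a typical analytical setup. If it takes 5 or 6 mL, bypass one component at a time until the delay disappears.

If the plumbing looks right, check that the chromatogram is zeroed at injection and that the method hasn't been edited. Also weigh a few minutes of eluate with the column attached. A leak or air in the pump makes peaks late, though it would delay the salt more than the protein.

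Before collecting anything, check the tubing from the UV cell to the fraction collector against the delay volume in the software. A mismatch won't show on the trace, but will put your protein in the wrong tubes. Make sure the pressure limit is back to your column's value too.

Finally, rerun thyroglobulin and one small antigen aliquot, and continue once their positions and widths are back to normal. I wouldn't simply subtract 5 mL, since extra volume can also cost you resolution from aggregates. Keep the peak you already collected.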